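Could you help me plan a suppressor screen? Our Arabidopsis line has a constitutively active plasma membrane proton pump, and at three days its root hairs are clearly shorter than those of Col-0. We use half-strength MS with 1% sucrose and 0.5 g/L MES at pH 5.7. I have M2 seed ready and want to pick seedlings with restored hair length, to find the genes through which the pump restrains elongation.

A screen run now could yield supposed growth regulators that merely reduce acid release or improve acid tolerance. Activated pumps overwhelm 0.5 g/L MES, and the acidified agar stops hairs early. With stronger buffer, your line may have longer hairs than Col-0, so test the premise before spending M2 seed.

1. Pour your current medium alongside a version with 10 mM MES (1.95 g/L anhydrous). Adjust both to pH 5.7 with KOH. Consider equalising potassium, because activated lines are sensitive to it.
2. Sow the parent line and Col-0 on several plates of each.
3. On day three, measure several hundred hairs per group, using plate means as replicates.
4. Calculate parent minus Col-0 length for each medium, and test the genotype-by-buffer interaction.

If the deficit vanishes or reverses, your proposed screen would mainly concern acidification and the response to it. To study pump-driven elongation, consider screening at 10 mM for loss of any long-hair phenotype you find there. Retest every candidate on both media.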